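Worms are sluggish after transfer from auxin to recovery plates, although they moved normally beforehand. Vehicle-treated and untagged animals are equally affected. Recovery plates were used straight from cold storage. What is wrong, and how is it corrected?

The cold plates are almost certainly the cause. Worms take on the temperature of the agar almost immediately, and they move slowly when chilled. Because vehicle-treated and untagged animals are equally affected, neither auxin nor loss of your protein explains it.

To correct it:

1. Bring the recovery plates to assay temperature before use. Allow about two hours spread in a single layer, or leave them overnight in the worms' incubator, usually at 20 °C. Stacked or boxed plates warm much more slowly.
2. Dry off any condensation by leaving the lids ajar in a clean hood for 15 to 30 minutes, since surface water also changes how worms crawl.
3. Match all plates for age, lawn and temperature, and transfer every group, including those staying on auxin.
4. Wait a fixed time after transfer before scoring, around 15 to 30 minutes, because handling briefly alters speed.

To confirm the cause, split untagged worms between a plate straight from the cold and a warmed plate from the same batch, then compare movement at 5, 30 and 60 minutes. Only those on the cold plate should be sluggish, and they should pick up as it warms.

If worms also slow down on warmed plates, look at the food next. They move more slowly on a thick lawn, especially after being without food, and auxin plates often have thinner lawns. Seed everything with the same amount of concentrated bacteria and keep any washes short. If that doesn't help, try gentler transfers and a fresh batch of plates.

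Discard the early movement measurements from this run and repeat the time course, as chilling may also have delayed protein resynthesis. A brief chill is unlikely to have done lasting harm, but fresh animals will give you cleaner recovery times. Next time, put the recovery plates in the incubator when you start the auxin treatment so they are ready when you need them.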